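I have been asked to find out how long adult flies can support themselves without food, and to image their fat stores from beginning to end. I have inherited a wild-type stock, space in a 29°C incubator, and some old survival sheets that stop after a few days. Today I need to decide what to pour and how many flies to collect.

Ordinarily I would pour PBS agar and treat death as the end of the reserves, but flies can die on it days sooner than their stores dictate. I could get a very tidy underestimate.

I need to withdraw calories while keeping the mineral background. I will use 2% agar with the salts, trace metals and buffer from the standard holidic recipe, leaving out sugars, amino acids, lipids, nucleic acid precursors and vitamins.

That means booking the incubator for about ten days, although most flies will probably die sooner. I will keep 15 mated females per vial at 65% humidity, flip them on alternate days, and score deaths morning and evening. Imaging needs separate vials lasting at least a week. Otherwise I would see the oenocytes fill but miss their later decline and the small droplets appearing in nearby fat body.

Since the evidence is slim, my pilot will also include PBS agar, water agar and pH-matched mineral agar without the acetic acid's calories. I will write "exhausted" only if triglyceride and glycogen near death justify it.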